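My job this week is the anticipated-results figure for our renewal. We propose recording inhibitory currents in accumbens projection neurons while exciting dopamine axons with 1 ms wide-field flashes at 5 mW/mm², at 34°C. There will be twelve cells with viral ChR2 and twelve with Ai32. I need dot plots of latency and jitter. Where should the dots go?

Two panels describe the same event times, and it would be easy to let the first dictate the second. But lateness and inconsistency are separate properties. A lag repeated on every trial cancels out when each time is subtracted from its mean.

Ai32 seems to supply such a lag, probably through weaker expression. If I raised its dots in both panels, I'd be promising a loss of precision that we are unlikely to find.

Under strong, brief illumination, the reporter can make this direct response later; in dorsal striatum its jitter stays low, and I expect the same in accumbens, though that needs checking. In the latency panel I'll put the Ai32 dots higher, marking the gap as provisional until we have pilots. In the jitter panel I'll draw both groups low and overlapping. The legend will define each jitter dot as one cell's standard deviation of onset across single sweeps.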